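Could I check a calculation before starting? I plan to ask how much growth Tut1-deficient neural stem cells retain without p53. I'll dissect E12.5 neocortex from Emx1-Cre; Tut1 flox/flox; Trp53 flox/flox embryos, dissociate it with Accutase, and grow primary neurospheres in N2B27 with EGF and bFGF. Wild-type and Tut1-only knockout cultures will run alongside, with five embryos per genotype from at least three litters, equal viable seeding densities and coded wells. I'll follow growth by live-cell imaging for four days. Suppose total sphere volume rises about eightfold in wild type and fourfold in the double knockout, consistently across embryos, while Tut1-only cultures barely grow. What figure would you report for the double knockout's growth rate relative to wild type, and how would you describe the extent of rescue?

I'd report about 67% of the wild-type growth rate and call it a substantial but partial rescue. Eightfold is three volume doublings in four days and fourfold is two, so the ratio of average exponential rates is 2/3. That corresponds to doubling times of about 48 hours versus 32. The 50% figure describes final volume.

Could cells that escaped Cre be supplying that growth? If escapers grew eightfold and everything else stood still, they would need to make up about 43% of the starting material to give fourfold overall. Even cells that lost p53, kept Tut1 and grew sixteenfold would need to start at 20%. That is implausible in embryo after embryo, since Emx1-Cre recombines efficiently in cortical progenitors from about E10.5. Your Tut1-only cultures also barely grow, so few escapers are present with the same driver and dissection.

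With the single knockout near zero, then, removing p53 restores roughly two-thirds of the lost growth rate. Calculate the rate for each embryo to put a confidence interval on that.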